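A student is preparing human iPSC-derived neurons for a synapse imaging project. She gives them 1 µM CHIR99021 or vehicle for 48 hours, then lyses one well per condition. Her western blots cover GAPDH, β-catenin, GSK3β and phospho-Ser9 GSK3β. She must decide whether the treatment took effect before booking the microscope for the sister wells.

**1. The usual check requires unchanged total GSK3β, which can reject well-treated neurons. Why?**

Besides inhibiting the kinase, CHIR99021 can reduce how much of it cells contain. This applies to human neurons and also to SH-SY5Y cells given 10 µM for 24 hours. The decrease has no established size and does not always occur, so she should allow it without demanding it.

**2. Suppose phospho-Ser9 held steady while total GSK3β fell to two-thirds of vehicle. What would their ratio show?**

It would rise 1.5-fold with no extra phosphorylated protein. She should report both components beside it. Phospho-Ser9 should not decide acceptance, since the drug works independently of it.

**3. What should decide acceptance?**

She needs higher β-catenin with similar GAPDH across lanes. For each target, she divides the band by GAPDH, then divides the treated value by the vehicle value. Her β-catenin cutoff should exceed vehicle variation in several independent pilots, ideally verified with a Wnt reporter. It must pass those pilots and fail vehicle-only pairs.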